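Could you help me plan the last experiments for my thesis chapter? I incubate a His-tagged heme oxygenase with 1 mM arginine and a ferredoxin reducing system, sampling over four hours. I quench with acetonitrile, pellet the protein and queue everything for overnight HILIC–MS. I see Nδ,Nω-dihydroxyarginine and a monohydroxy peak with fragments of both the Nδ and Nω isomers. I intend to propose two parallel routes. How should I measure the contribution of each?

Let your quenched, protein-free samples stand and measure them again before you propose either route. Dihydroxyarginine can shed a hydroxyl without enzyme, and losing the one installed first leaves an isomer your protein may never have produced. Simply comparing isomer amounts could therefore turn an ordered reaction into a branched one. Omitting enzyme is no safeguard, since that tube never makes the unstable compound.

Start by repeating the time course without the overnight queue. Inject every sample after the same short delay. Your isomers coelute, so validate their diagnostic fragments with standards and calibrate the responses of all three products.

Next comes the experiment that matters most. With an internal standard present from the first injection to correct for drift and evaporation, hold the same supernatants at room temperature. Reinject later that day, the next day and a week on. Any isomer that gains while dihydroxyarginine declines is being formed without enzyme.

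Then ask whether this happens quickly enough, since loss over a week says little about four hours. Assume first-order decay and fit the dihydroxy concentration to D(t) = D₀exp(−kt). Divide each isomer's gain by the loss of D to obtain its yield, f. Multiply f by k and by the area under the D curve across incubation and handling. That approximates the breakdown contribution to a fresh sample, and a clear surplus points to another source. Allow for decay being different before you add acetonitrile.

Finally, offer each monohydroxy isomer as substrate, and sample early to see whether either trails dihydroxyarginine.

If Nδ leads and breakdown accounts for Nω, draw arginine → Nδ-hydroxyarginine → dihydroxyarginine, then a dashed arrow to Nω marked "proposed nonenzymatic breakdown." The precedent is only correlative and covers one enzyme, while nitric oxide synthase does attack Nω directly. Add your second route if independent evidence supports it.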